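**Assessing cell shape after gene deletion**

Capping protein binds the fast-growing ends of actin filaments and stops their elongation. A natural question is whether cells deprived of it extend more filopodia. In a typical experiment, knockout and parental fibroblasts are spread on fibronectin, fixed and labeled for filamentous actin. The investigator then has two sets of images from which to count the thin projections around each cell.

These images alone cannot rule out an increase. Strong adhesion can mask the phenotype, leaving knockouts rich in stress fibers and focal adhesions even though they form numerous filopodia when loosely attached. Adhesiveness must therefore be varied. Culture both genotypes on uncoated glass, poly-L-lysine and fibronectin, holding serum constant. For each substrate, calculate mean filopodia per knockout cell minus mean filopodia per parental cell. An excess confined to the first two substrates indicates masking. Because the effect is neither universal nor well quantified, measure it in each cell line and name the substrate in every conclusion.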